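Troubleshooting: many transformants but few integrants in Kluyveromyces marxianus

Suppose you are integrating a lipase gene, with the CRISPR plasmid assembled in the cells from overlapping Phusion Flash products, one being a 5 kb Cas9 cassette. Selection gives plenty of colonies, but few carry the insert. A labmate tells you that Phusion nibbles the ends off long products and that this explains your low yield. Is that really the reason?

That explanation is possible, but it has not been demonstrated. In Saccharomyces cerevisiae BY4741, Phusion-made Cas9 does assemble poorly, and missing plasmid parts limit editing more than mutations do. The ends might be shortened, or the enzyme might just copy that template badly, so length is no guide. That it can happen in another yeast is reason to check your fragments.

Purify and dilute every plasmid fragment, and amplify it again with primers of around 20 bases matching its extreme termini. The tailed originals would give a band with or without intact overlaps. Include a correctly assembled plasmid and a water control, and repair the assay unless the first amplifies and the second stays clear.

If a fragment gives no band, first try remaking the plasmid parts with PrimeSTAR GXL, which lifts integration about 1.5-fold in BY4741 despite lower fidelity. Retest them, transform, and compare edited colonies as a share of the total. If editing remains poor, use junction PCR on unedited colonies. Remake any consistently absent part, or examine the guide, donor and locus if nothing is missing.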